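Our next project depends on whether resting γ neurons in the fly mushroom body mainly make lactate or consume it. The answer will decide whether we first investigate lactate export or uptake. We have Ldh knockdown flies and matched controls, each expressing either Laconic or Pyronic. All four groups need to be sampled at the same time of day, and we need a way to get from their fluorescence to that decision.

Dissect all groups in PBS, fix them in ice-cold 4% paraformaldehyde for one duration of 30 to 45 minutes, and image afterward. Sequential live imaging would spread out the sampling times unnecessarily.

To see why this works, let f be the fraction of sensor bound to metabolite. Binding lowers FRET, so background-corrected R = YFP/CFP is approximately a − bf, with b positive. Fixation may alter a and b, but differences remain detectable. With identical processing, a cancels:

R(knockdown) − R(control) ≈ −b[f(knockdown) − f(control)].

The sign is therefore interpretable, although the unknown b prevents absolute measurement. Evidence is limited, so verify that 40 mM lactate applied before fixation lowers Laconic R relative to PBS.

If Ldh makes lactate from pyruvate, knockdown should deplete lactate and accumulate pyruvate, raising Laconic R and lowering Pyronic R. Consumption predicts the reverse. Measure each lobe separately, with one value per brain. Expect the production pattern in γ lobes and no change in the Ldh-poor α lobes. That outcome favors investigating export, although measuring flux will require live imaging.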